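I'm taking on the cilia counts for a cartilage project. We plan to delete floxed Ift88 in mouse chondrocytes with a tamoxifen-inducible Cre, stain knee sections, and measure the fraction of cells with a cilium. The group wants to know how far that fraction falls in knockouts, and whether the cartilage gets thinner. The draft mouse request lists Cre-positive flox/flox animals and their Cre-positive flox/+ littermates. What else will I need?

These counts will come from mice in which tamoxifen removes either both Ift88 copies or just one. The draft therefore measures the whole knockout effect only if a single copy keeps chondrocytes normal.

That assumption fails in the muscle stem cells of young male mice. There, heterozygotes have intermediate ciliation and intermediate strength recovery after injury, and using them as controls makes the knockout look milder. I can't tell from that whether cartilage behaves the same way, so I need to look before relying on flox/+.

I'll want at least four tamoxifen-treated, Cre-positive mice each of +/+, flox/+ and flox/flox. I'll score cilia with the genotypes hidden and calculate one value per animal. Once I see clear loss in knockouts relative to +/+, I can ask where the heterozygotes fall in both ciliation and cartilage thickness. A close match to +/+ on both would make pooling reasonable, whereas a shortfall or a noisy comparison would keep them out of the controls. I'm adding +/+ littermates to the request as my control group and listing flox/+ separately.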